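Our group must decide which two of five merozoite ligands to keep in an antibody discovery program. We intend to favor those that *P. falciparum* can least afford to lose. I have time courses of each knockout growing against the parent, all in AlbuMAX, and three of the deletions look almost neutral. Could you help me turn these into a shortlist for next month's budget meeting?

Hold the shortlist until you have competed all five knockouts in 10% human serum and 0.5% AlbuMAX II simultaneously. An apparently cheap deletion can be several times costlier in serum, so you could discard a good target.

Acclimate every line separately for two cycles per medium, then start replicate 1:1 mixtures with the parent. Calculate each cost as the decline in knockout log odds per cycle over seven cycles, and rank within each medium. Ligands may respond differently, so retest any changed ranking with another serum pool. Neither ranking establishes importance in patients.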